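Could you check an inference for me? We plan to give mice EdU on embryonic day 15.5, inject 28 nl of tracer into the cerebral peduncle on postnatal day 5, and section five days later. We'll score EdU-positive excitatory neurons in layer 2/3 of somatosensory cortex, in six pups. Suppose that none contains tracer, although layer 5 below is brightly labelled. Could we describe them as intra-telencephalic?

Yes, though I paused, because you are trusting one delivery to reveal every member of a group. Such trust can fail: cultured cells given several premixed plasmids often express only some, for unknown reasons, so one marker can't vouch for the lot.

For patchy delivery to mislead you, your sample must contain cells of another class for the tracer to overlook. Deep layers carry that risk. Small peduncle injections miss the non-callosal neurons born on day 12.5, and calling these intra-telencephalic can reverse the apparent birth order. There you would need to saturate the corpus callosum before pruning.

But you are scoring layer 2/3, whose excitatory neurons project within the telencephalon. It holds no subcortically projecting population to be missed. Keep the injection as planned, and report your cells as intra-telencephalic, in agreement with their layer.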